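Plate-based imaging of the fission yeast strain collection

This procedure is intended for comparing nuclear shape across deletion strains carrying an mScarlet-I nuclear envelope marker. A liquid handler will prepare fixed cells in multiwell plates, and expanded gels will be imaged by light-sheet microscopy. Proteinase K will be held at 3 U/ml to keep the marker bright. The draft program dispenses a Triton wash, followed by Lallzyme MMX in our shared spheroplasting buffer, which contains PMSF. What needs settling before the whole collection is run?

1. Make a separate wall digestion buffer without PMSF. At this proteinase K dose, including it with Lallzyme leaves some cells unexpanded, some warped and others only two or three times their original size. Without it, expansion is uniform and about fivefold. In a screen, warped cells could be scored as nuclear shape mutants.

2. Delete the initial Triton wash. Cells expand normally without it, and for one mScarlet-I fusion its omission prevents a signal loss of roughly a third. Measure what it saves for our marker.

3. Standardize proteinase K by tyrosine release from casein. Fresh stock can deliver only two-thirds of its stated activity, and dropping below the minimum produces the same defects as PMSF.

4. Program two hours at 30°C for Lallzyme. The working concentration remains to be settled between 10 and 100 mg/ml, so establish it for the lot reserved for the screen.

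5. Embed, then digest with a measured 3 U/ml proteinase K at 37°C for 30 minutes. Keep 0.2% Triton in this buffer, as only the earlier detergent step is being removed.

6. Qualify the program on a pilot plate filled from one fixed batch, so that fixation cannot explain differences. Run the old and revised wall treatments at both minimal and higher proteinase K, with solvent-only wells for any inhibitor. Score expansion and brightness together, since an unexpanded cell can look deceptively bright.

7. Once digestion is reliable, include 0.05% freshly prepared glutathione in the gel mix for a small, inconsistent extra gain. Check the dispensed volume, because excess weakens gels without improving signal and 0.4% stops them setting.

8. Repeat the proteinase K titration for any new lot, wall enzyme or species, since the old minimum may no longer suffice.

9. Lock in the brightest pilot condition that expands evenly, and run the collection with the PMSF-free buffer.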